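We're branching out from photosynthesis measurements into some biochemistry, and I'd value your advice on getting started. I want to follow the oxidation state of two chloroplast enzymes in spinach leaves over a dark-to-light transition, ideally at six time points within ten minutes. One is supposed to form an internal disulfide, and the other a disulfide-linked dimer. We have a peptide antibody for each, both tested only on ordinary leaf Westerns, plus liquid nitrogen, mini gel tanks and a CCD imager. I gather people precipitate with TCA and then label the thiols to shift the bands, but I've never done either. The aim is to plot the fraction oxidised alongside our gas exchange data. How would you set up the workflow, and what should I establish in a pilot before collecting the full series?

I'd use an AMS shift for the internal disulfide and NEM blocking for the dimer.

1. Freeze discs at 0, 0.5, 1, 2, 5 and 10 minutes under your gas exchange conditions, without shading, using four plants.
2. Grind frozen, thaw into 10% TCA, spin and wash twice with cold acetone.
3. Dissolve in 2% SDS, 100 mM Tris, pH 7.5, with 10 mM AMS or 40 mM NEM. Check the pH and incubate for an hour in darkness.
4. Blot without reductant and calculate oxidised/total signal.

Pilot dark, light, DTT-treated and diamide-treated samples, removing reagents before labelling. Check that summed signal stays constant across redox states, since either antibody could favour one form, especially if its peptide contains cysteine. If oxidation lowers the sum, try reducing the gel with DTT before transfer, since even monomer can go undetected until reduced. If the AMS shift is too small, try 2 kDa PEG-maleimide.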